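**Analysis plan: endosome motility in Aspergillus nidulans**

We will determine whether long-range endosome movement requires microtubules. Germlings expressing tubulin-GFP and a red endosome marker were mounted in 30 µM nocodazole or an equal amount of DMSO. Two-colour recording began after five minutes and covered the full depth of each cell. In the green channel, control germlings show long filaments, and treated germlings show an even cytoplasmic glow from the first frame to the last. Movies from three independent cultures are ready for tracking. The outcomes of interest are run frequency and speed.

The even green signal in the treated germlings shows that their microtubules had already depolymerized when recording began. Underdosing is a concern when filamentous fungi are imaged soon after mounting and bundles outlast the drug, leaving possible tracks for cargo. Podospora, for example, can need about 350 µM. That requirement is thinly documented, and findings vary among laboratories, so each system must be checked against a tubulin reporter. Here the reporter supplies that check in the very cells to be tracked. We will therefore analyse the 30 µM movies as collected, without a higher dose series.

An analyst unaware of treatment will draw kymographs from the red channel and count directed runs per unit length per minute, using the full recordings. Speeds will be measured wherever runs occur. Values will be averaged within each culture and compared with the matched DMSO control. A loss of runs will be read as support for microtubule dependence, while unchanged runs will indicate that the movement can continue without microtubules. The green images will accompany the results so that readers can confirm clearance.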